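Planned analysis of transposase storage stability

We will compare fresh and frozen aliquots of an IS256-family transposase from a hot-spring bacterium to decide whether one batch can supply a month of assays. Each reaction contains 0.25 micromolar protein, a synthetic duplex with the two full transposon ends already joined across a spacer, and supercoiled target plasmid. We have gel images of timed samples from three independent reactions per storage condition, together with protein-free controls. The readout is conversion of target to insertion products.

A hasty verdict of inactive protein can be wrong when a copy-out/paste-in transposase is asked to join the ends of a supercoiled donor. Limited evidence suggests that this step can require linear DNA to be detectable, so such assays call for cutting the donor before adding enzyme, with uncut donor as a comparison.

Our duplex supplies the ends already joined. No Figure-eight has to form, and the supercoiled plasmid serves only as the integration target, a role in which supercoiling can help. We will therefore analyze the reactions as run, without a linearized arm.

For each lane, we will divide the insertion-product signal by the total plasmid-derived signal and subtract the corresponding protein-free background. We will fit the early, approximately straight part of each time course to obtain an initial rate. The main result will be the ratio of mean frozen to mean fresh rates, with a confidence interval based on the independent reactions. A clear decrease will be read as loss of integration activity during storage, and our conclusion will cover that step only.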